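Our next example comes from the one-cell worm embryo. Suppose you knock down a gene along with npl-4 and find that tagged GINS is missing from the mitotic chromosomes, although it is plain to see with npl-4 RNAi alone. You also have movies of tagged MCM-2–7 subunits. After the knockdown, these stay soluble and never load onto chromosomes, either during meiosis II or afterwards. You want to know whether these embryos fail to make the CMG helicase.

The CMG we see in mitosis is whatever has survived since S phase, so a blank chromosome can have more than one history. The helicase may never have formed, or it may have formed, failed to activate and then been lost. When origins are licensed normally, both histories are possible. We would then look just after meiosis II and ask whether GINS sits on the chromosomes while they remain condensed.

But recall the MCM movies. In these embryos, the ring never reaches DNA. CMG is built by adding CDC-45 and GINS to loaded MCM-2–7, so there can be no assembled helicase waiting for activation. The second history is ruled out, and filming early GINS would not change our answer.

We therefore take the ordinary reading. Measure mitotic GINS against the surrounding background, compare it with the npl-4 control, and report that CMG fails to form. Show the MCM data alongside, and word the conclusion accordingly: the gene is needed for licensing, and the missing helicase follows from that earlier failure.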